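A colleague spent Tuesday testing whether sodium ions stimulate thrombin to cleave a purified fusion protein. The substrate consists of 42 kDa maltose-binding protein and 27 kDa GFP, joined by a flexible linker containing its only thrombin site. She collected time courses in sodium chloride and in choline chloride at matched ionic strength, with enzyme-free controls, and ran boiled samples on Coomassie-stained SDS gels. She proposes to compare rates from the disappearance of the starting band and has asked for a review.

Her approach is sound. Loss of a starting band becomes misleading when a protease removes only a short piece from a disordered tail. The shortened protein then runs with the intact one and retains nearly all its stain or antibody signal, so cleavage goes uncounted. That situation calls for a dye at the tip of the tail and a gel that retains the released peptide.

Here the only site lies between two large domains. Each cut converts a protein of about 69 kDa into pieces of about 42 and 27 kDa, both far from the parent band. She can use the gels she has, without labeling anything, and proceed as follows.

1. She should confirm that loading is even and that the bands fall within the linear range of the stain and scanner. A dilution series of the substrate will establish that range.
2. She should measure the 69 kDa band in each lane, subtract local background and divide by the time-zero value for that reaction.
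3. She should check that both products grow as the parent declines, and that the substrate is stable without enzyme in both salts. If thrombin is abundant enough to stain, its band should be excluded from the product measurements.
4. She should fit the remaining fraction to F(t) = P + (1 − P)exp(−kt), where P is the plateau and k is the rate constant, then calculate the initial rate as k(1 − P). If a reaction is too slow to define a plateau, its early linear slope is the better estimate.
5. She should compare initial rates across independent repeats and report the sodium-to-choline ratio with its uncertainty.

A reproducibly faster reaction in sodium supports stimulation for this substrate under these conditions. If a lane shows an unchanged parent band and neither product, she can take it at face value as showing no detectable cleavage.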